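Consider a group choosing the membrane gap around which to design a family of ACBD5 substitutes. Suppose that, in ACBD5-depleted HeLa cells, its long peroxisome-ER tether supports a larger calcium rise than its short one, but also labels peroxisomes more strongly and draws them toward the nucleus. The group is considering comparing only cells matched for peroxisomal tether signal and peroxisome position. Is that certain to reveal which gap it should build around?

No. Matching is the first thing to try, because an unmatched comparison risks crediting gap width with an effect of localization. It does not establish that the gaps differ or that contact extent is equal. The long construct's advantage might reflect targeting or position, or the short one might simply be less abundant.

Begin by imaging both against a peroxisome marker 24 hours after co-transfection with the sensor. Plot peroxisomal tether signal against position for each cell, and compare responses where the constructs overlap. If they barely overlap, redesign them.

Because the goal is substitution, include a non-bridging control and both control and ACBD5 siRNA, given 72 hours before imaging. Judge rescue on the rise after 100 µM histamine in calcium-free buffer, and test the tether-by-depletion interaction across independent transfections.

Finally, measure the contacts by electron microscopy. Design around a gap only if the gaps differ while targeting, position and contact extent match. Otherwise, carry forward whichever tether rescues and describe its advantage as a construct effect.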